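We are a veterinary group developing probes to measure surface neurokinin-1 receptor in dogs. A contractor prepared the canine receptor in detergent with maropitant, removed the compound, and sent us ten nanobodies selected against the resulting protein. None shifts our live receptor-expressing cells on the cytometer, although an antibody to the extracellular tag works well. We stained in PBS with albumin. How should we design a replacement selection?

Hold off on replacing them, because you may already own surface binders that require an occupied receptor. Such clones can emerge despite drug removal, and maropitant is their likeliest partner. Split your cells among vehicle, maropitant itself, substance P, and two chemically distinct antagonists, then try all ten nanobodies on each portion. Begin with 10 µM ligand before adding nanobody, and keep saturating amounts, usually 5 µM, in every buffer through acquisition. Treat receptor-negative controls identically. For clones that still show nothing, use permeabilized cells to investigate intracellular binding.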